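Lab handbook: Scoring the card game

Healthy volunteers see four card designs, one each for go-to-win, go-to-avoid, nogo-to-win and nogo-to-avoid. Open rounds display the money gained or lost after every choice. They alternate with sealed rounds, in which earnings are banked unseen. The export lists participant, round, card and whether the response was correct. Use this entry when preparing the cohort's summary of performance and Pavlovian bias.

1. Keep open and sealed rounds apart, because hiding outcomes can raise measured bias by roughly 40%. That size is tentative, so check it in your cohort.
2. For each round type, calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from percent correct. Total accuracy is no substitute, since it can climb alongside bias.
3. Tabulate every card's change to locate the effect. Expect fewer presses chiefly on loss cards, which helps nogo-to-avoid and hurts go-to-avoid.
4. Leave the cause open, because feeling less in control and responding more cautiously can both produce this pattern.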